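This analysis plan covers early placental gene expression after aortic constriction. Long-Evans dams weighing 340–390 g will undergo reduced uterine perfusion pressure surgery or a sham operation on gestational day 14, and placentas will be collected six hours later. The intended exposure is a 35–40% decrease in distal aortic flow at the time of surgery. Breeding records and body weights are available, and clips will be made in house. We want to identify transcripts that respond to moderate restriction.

The aortic gap will be fixed by flow measurement before enrollment. We will not default to 0.20–0.23 mm, because such clips acutely remove upward of four fifths of flow, and the expression results would then describe near-occlusion.

Pilot surgery will begin at 0.43 mm, with 0.38 and 0.48 mm available because the starting value is only approximate. A transit-time probe will sit distal to the clip, between the renal arteries and iliac bifurcation. Under unchanged anesthesia, mean flow B will cover the ten minutes preceding placement and mean flow A the five minutes following it. Each dam's reduction will be 100 × (1 − A/B). Values above 40% will prompt slight widening, and values below 35% slight narrowing. Any change in animal size or clip design will trigger recalibration.

Expression will then be compared with shams, using the dam as the unit and controlling the false discovery rate. We will report the gap, individual pilot reductions, hindlimb function, fetal viability and blood pressure, without presuming conventional hypertension.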